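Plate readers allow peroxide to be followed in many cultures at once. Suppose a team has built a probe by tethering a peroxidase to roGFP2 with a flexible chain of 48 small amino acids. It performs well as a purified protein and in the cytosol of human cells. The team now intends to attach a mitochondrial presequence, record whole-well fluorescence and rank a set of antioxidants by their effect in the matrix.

A ranking made straight away might assign cytosolic effects to the matrix. A long flexible linker can leave sensing intact while preventing organelle targeting, and a plate reader cannot show where the fluorescence originates.

Treat linker length as the first design variable. Make a main construct with about 30 residues, keep the 48-residue original for comparison, and consider an intermediate length. Give them all the same cytochrome c oxidase subunit 8 presequence. Try this before depending on a stronger presequence or a different linker composition, neither of which is an established fix.

Next, examine each variant under a microscope with a mitochondrial marker. A diffuse cytosolic glow points to failed targeting, and protease protection can provide further proof of matrix localization. Retest the peroxide response as well, because a tether that is too short may hinder contact between the domains. Screen only with a variant that passes both checks.

Thirty residues is a starting point borrowed from NTRC–roGFP2, which accumulates in mitochondria at that length but not at 45. The mechanism is unknown, and other probes may have different limits.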